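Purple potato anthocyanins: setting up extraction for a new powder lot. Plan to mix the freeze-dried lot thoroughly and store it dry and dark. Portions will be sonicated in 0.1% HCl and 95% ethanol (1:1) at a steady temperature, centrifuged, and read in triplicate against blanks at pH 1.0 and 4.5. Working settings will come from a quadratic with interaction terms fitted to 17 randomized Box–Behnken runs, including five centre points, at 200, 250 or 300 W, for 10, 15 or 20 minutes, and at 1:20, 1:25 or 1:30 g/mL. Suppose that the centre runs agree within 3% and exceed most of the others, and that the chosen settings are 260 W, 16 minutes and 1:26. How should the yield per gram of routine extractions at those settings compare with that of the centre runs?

An anthocyanin molecule in this powder starts out dry and dark, where it changes slowly. On wetting, it enters acidic aqueous ethanol and diffuses out of cells already damaged by freeze-drying. It then spends about a quarter of an hour under ultrasound before centrifugation and dilution into the assay buffers. Heat, radicals or revived polyphenol oxidase could destroy it along the way, but the acid and ethanol suppress the enzyme, the temperature is steady, and the acylated pigments of purple potato are comparatively stable. The chosen settings add only one minute and 4% more power to what it experienced in the centre runs. Degradation would need an abrupt onset to matter over so small a step, and nothing suggests one.

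A second concern is that a quadratic with ten coefficients, fitted to 17 runs, might misplace the optimum or exaggerate its height. That would matter if the chosen point were far from any measured condition. Here, 260 W, 16 minutes and 1:26 each lie only a fifth of the way from the centre to the upper level. The centre has been measured five times with agreement within 3%, and it exceeds most surrounding runs, which suggests a broad, rounded maximum nearby. As a rough illustration, if moving one factor a full step from its optimum costs 10%, a fifth of a step costs 0.4%, or about 1% for all three factors together. Even an imperfect model therefore leaves little room for either gain or loss.

Routine extractions of this well-mixed lot should give essentially the same yield per gram as the centre runs, perhaps a percent or two higher, which would be hard to distinguish from the existing scatter. The settings are sound to use, with the centre-run mean as the practical benchmark and the actual solvent volume included in the yield calculation.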